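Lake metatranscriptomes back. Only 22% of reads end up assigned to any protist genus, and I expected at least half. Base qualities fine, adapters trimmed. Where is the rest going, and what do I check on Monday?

Most is probably sequence with no close reference, as freshwater protists are poorly represented in databases, so 22% may be normal. On Monday, count the losses at each step:

- Run SortMeRNA on a million reads. If rRNA is high, filter it and recalculate.
- Check mapping to the assembly. Below about 60%, try co-assembling or searching reads directly.
- Search abundant unassigned contigs against nr with DIAMOND. Animal hits suggest zooplankton, while bacteria often dominate without poly(A) selection. Exclude both from your denominator.
- Tally assignments by rank. If many stop above genus, add EukProt and freshwater references, then work at family or class level.

Contigs with no hits still count in expression analyses, so keep them.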